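Nicotinamide, added to yeast repairing a DNA break, uncovers a short-lived peak of an acetyl mark carried by new histones. Without it the trace is roughly flat, although histones are being laid down. The enzymes that nicotinamide inhibits probably remove the mark before it can build up.

Macrophages from the mouse abdomen offer a second case. When stained cold, the subset showing less surface fat transporter is the one that absorbs more fat at body temperature, possibly because transporter moves out from inside. The cases share a logic: how much sits in one location does not establish how much passes through.

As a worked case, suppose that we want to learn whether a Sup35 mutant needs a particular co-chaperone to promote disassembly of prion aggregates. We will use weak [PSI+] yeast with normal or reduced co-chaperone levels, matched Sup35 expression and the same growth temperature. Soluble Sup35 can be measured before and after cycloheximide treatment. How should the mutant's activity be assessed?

This plan also infers movement from occupancy, which understates supply wherever removal competes with it. The soluble pool corresponds to the marked chromatin or the cell surface, and aggregates do the removing by binding monomer. An active mutant could look idle in both backgrounds. Unlike the histone experiment, the inhibitor available here is used to suppress the supply, exposing the removal.

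With translation stopped, soluble Sup35 falls in weak variants, and enhanced disassembly may simply abolish the fall. Lowering the co-chaperone might alter that baseline, so each background needs its own wild-type Sup35 control. Chase at least five cultures per strain for about 100 minutes, with and without 3 mM guanidine to inhibit Hsp104, and calculate after/before soluble ratios. In each background, score the mutant as active only if its ratio significantly exceeds that control's, regardless of whether it exceeds 1, and guanidine reinstates the decline.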